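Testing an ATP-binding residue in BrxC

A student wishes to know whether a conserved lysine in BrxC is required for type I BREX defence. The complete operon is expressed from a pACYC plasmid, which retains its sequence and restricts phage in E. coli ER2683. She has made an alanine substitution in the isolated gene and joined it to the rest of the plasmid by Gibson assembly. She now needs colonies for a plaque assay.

A rushed experiment could blame the lysine for protection lost through damage elsewhere. Routine cloning strains such as DH10B can yield exclusively inactivated BREX operons, perhaps because the active system harms them. Later transfer repairs nothing. The student should therefore transform her assembly directly into ER2683, where the operon is known to remain functional, and sequence several whole plasmids. Whenever clones carry differing inactivating changes, suspect the host before screening more. Evidence beyond one operon is lacking, so confirm each new pairing of system and strain with a wild-type assembly.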